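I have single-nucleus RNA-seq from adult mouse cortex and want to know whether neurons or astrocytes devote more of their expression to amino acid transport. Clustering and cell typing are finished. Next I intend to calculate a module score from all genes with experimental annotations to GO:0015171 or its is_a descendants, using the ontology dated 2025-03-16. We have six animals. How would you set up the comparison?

First read the definitions of the terms feeding your gene set, and cut any branch in which no amino acid crosses a membrane. In your release, that includes GO:0004970, the glutamate-gated ion channels. A wrong is_a link puts them under your root, so their sound experimental annotations pass your filter. Gria, Grik and Grin genes are strongly expressed in neurons and could make receptor expression look like transport capacity.

To do this, print each descendant with its definition and directly annotated genes. Trace any other ill-fitting term up to the link that admitted it. Remove each offending term together with its descendants, then rebuild the set from direct annotations to what is left. Packaged gene sets may have inherited the error already. Genes with separate, valid transporter annotations should stay.

Group the result by family, domain and other functions, checking that the receptors have disappeared and that Slc1a2 and Slc1a3 survive. Then calculate the score, average it by cell type within each mouse, and compare the six pairs of values.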